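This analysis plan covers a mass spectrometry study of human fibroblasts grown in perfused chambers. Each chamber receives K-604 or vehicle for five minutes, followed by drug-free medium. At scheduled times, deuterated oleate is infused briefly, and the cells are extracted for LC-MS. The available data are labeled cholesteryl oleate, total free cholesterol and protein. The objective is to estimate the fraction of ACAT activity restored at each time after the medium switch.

Measure recovery in lysates from parallel chambers, with cholesterol supplied in fixed excess. Even five minutes of inhibition lets cholesterol collect near ACAT, so deuterated ester production in living cells can surge past vehicle. LC-MS will faithfully report that surge. Total cholesterol is no remedy, since it can stay flat while the local pool grows.

Cells will be dissolved in 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Each 10 µL aliquot will rest on ice for five minutes in 100 µL micelles made from 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. It will then react with 10 nmol albumin-complexed, isotope-labeled oleoyl-CoA for ten minutes at 37°C before extraction and LC-MS.

The restored fraction is blank-corrected labeled ester per minute per milligram in treated samples, divided by that in time-matched vehicle. Validation requires linearity with time and protein, and dose-dependent inhibition before the switch, which K-604 should retain despite solubilization. The infusion data will be reported separately as cellular flux.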